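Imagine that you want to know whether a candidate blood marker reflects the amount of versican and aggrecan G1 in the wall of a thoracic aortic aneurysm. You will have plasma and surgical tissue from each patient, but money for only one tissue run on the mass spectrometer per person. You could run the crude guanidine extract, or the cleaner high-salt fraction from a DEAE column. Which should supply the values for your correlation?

The word that should catch your ear is "aneurysm", because proteoglycans in that wall are partly cleaved. Some versican G1 is already a separate fragment, versikine, and the gradient carries it away from the high-salt fraction. Something similar probably happens to aggrecan. For both proteins, the cleaner sample gives less G1 signal than the extract, although it is richer in proteoglycans.

Think about what that does to your correlation. A patient with plenty of versican G1, much of it cleaved, can score low. You might then reject a good marker because your tissue reference was wrong. Protein totals may not warn you, since signal from the opposite end, G3, tends to go up.

So dialyse the extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and take your sample right then. Deglycosylate it and digest overnight at 37 °C, with one part trypsin to ten parts protein. Examine 50-residue bins and report each domain alongside the total. Choose the crude extract, and correlate the marker with its G1 values.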